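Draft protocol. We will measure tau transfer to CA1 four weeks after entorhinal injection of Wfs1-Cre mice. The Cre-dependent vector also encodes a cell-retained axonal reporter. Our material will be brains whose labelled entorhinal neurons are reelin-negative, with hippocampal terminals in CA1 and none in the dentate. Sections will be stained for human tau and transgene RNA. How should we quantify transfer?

Comments. Direct viral expression in CA1 might mimic transfer, but the RNA stain identifies those cells. Choosing neurons through one marker also recalls Listeria typing, where a PCR pattern assigned to one serotype turns up in others. Such errors require a second population hidden under the label. That may explain why Wfs1-Cre injections at DV −3.7 mm send tau to the dentate, whereas those at −3.3 favour CA1.

In these brains, however, both staining and axon endings independently identify the source cells. There is no labelled dentate-projecting population, so ordinary counting will serve.

1. Take serial sagittal sections from about 0.9 to 3.2 mm lateral.
2. Count RNA-negative CA1 somata with at least twice the tau signal of negative neurons in the same image.
3. Divide by CA1 area, and report one density per mouse.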